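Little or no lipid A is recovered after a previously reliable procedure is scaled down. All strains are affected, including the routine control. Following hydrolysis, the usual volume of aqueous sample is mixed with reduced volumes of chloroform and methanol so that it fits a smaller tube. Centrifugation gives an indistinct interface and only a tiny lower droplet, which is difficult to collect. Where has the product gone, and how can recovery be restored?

The lipid A is most likely in that tiny droplet and the hazy interface, with some on the tube wall. Reducing only the solvents left the mixture too watery, with too little chloroform to form a collectable lower phase.

Restore chloroform, methanol and aqueous sample to 2:2:1.8 by volume, the two-phase Bligh-Dyer ratio. Any extractions you kept are probably recoverable.

1. Transfer everything to a larger glass tube with a PTFE-lined cap.
2. Bring chloroform and methanol to 1.1 mL each per mL of aqueous sample, counting what is already there. Rinse the old tube with these additions.
3. Vortex and centrifuge at about 2,000 × g for 10 minutes. The lower phase should occupy roughly a third of the volume.
4. Collect it with a glass pipette, then re-extract the remainder with lower phase from a blank mixture.
5. Pool the extracts, wash with blank upper phase and dry under nitrogen.

Try the control first. If the phases separate cleanly but recovery stays poor, check that the scaled-down hydrolysis reached its usual pH and temperature, since uncleaved LPS will not enter the chloroform.

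To keep using small tubes, shrink every volume together or split the hydrolysate. A 0.45 mL sample needs 0.5 mL of each solvent.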